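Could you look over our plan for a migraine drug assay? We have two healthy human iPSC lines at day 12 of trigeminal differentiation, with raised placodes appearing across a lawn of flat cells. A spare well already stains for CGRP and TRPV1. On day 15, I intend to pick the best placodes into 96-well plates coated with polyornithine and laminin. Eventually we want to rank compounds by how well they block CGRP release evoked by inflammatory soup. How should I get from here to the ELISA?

Change the day 15 transfer so that the flat cells come along. They appear to supply a signal that keeps the neurons peptidergic. Picked placodes lose CGRP and mature into non-peptidergic nociceptors, leaving your compounds little release to block. Your early staining cannot rule this out, because both fates begin with CGRP and TRPV1.

1. Coat the plates with Matrigel. Together with forskolin, it reduces the cell death seen on polyornithine and laminin.
2. Around day 15, lift the entire culture with Accutase. Watch the digestion under the microscope and dissociate gently to single cells.
3. Resuspend in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
4. Seed 200,000 total cells/cm², which is 64,000 cells per 0.32 cm² well. Scaling to this format is an extrapolation, so try neighboring densities and compare overgrowth and evoked release.
5. Mature until at least day 55 of differentiation. Avoid sorting or antimitotics unless you have tested their effect, since either could remove the supporting cells.
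6. Co-stain for CGRP and a neuronal marker. Most neurons should be positive, although the wells will remain mixed, and about half should respond to 10 µM capsaicin. Persistent RUNX1 and RET without CGRP indicate the wrong fate.
7. Run the ELISA after 24 hours of soup and divide by vehicle-control release, expecting a rise of roughly three- to fivefold. Use 80 mM KCl for four hours as a positive control. Match forskolin across conditions because it stimulates release itself.
8. Confirm that 10 µM sumatriptan, present one hour before and throughout stimulation, suppresses the response.

The evidence for this approach is limited and the signal is unidentified, so complete these checks in both lines before ranking any compounds.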